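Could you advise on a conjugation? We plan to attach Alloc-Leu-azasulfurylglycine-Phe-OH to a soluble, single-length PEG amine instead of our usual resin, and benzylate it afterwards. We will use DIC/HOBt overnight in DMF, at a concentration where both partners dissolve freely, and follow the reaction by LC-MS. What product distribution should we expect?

Poor solubility is the first concern with most protected fragments, but yours dissolves. I would look instead at the unusual linkage that has to sit through activation of its neighbour. A second reactive group can redirect a dependable reaction, so that one pure compound gives several products. For example, the sulfur reagent used to tag double bonds in fats mostly performs a substitution when an acetate adjoins the bond.

Your troublesome neighbour is azasulfurylglycine. On resin, such fragments can transfer chiefly their first residue, probably because the sulfonyl-bound hydrazide nitrogen is deprotonated. I therefore suspect that much of your PEG would end up carrying just Alloc-Leu, though I can't give a proportion in solution.

Run a small trial and look 241 Da below the intended conjugate, and also 18 Da below the starting acid for a cyclised by-product. Alongside it, try fragment with Fmoc on that nitrogen, which is what allows intact coupling on resin. Make it from the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), followed by 1:1 TFA/dichloromethane. It should give the whole conjugate. If so, remove Fmoc with piperidine only after coupling, and then benzylate.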